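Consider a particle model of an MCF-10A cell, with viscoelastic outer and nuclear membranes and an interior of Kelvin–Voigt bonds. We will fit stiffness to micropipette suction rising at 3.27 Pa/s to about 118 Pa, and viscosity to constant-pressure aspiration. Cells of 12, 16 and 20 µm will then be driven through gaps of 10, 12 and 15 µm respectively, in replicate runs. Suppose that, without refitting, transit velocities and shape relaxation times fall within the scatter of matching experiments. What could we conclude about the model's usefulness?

We could conclude that the model usefully predicts MCF-10A transit and shape recovery over the sizes, gaps and driving conditions tested. Its parameters came from aspiration, so matching a different experiment without refitting is a real test. Kelvin–Voigt bonds cannot deform instantly or relax stress at fixed strain, which would matter for sudden impacts or for forces during a prolonged hold. Here, however, the cells are squeezed only moderately, to 75–83% of their diameter, and then released, and delayed deformation and recovery are what these bonds represent well. Any distortion large enough to matter should have appeared in the velocities or relaxation times, and both agree within experimental scatter.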